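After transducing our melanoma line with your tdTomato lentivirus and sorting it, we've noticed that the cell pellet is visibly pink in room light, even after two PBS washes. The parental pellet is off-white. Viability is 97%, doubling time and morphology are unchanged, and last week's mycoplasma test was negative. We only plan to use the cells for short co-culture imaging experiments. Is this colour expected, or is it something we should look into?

Yes, that colour is expected, and you don't need to investigate it. tdTomato absorbs green light strongly, peaking at about 554 nm, so a pellet of cells expressing it well looks pink to the naked eye. Sorting enriches for bright cells, and the colour survives washing because the protein is inside them. With unchanged growth and morphology, 97% viability and a negative mycoplasma test, you can go ahead with your co-cultures.

A few things will help with imaging cells this bright:

- Excite at around 561 nm and collect at roughly 575 to 630 nm, or use a standard TRITC or RFP filter set. Start with low power and short exposures to avoid saturation.
- Image the tdTomato cells alone in every channel once, because 488 nm light also excites the protein. A far-red label on the partner cells gives easy separation, and green works well with a narrow emission filter and sequential acquisition.
- If the partner cells are phagocytic, red puncta inside them may be ingested material, so don't count those cells as melanoma.

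It is also worth freezing a few vials now, so that later experiments start from the same brightness.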